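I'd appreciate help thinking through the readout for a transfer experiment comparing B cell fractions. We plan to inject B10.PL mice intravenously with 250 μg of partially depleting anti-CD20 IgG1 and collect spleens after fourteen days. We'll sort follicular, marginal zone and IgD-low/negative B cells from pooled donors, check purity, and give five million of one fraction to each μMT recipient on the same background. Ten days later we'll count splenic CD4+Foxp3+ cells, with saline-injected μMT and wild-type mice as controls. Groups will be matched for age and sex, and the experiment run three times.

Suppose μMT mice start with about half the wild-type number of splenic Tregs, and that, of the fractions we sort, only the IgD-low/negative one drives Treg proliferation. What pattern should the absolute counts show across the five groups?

The two controls set the scale. If wild-type spleens contain 100 units of Tregs, saline-injected μMT spleens should contain about 50. Ten days allows several rounds of division, and restoring the pool requires only one net doubling, so an active fraction has time to produce a clear increase. Absolute counts suit this comparison because adding B cells can change Treg percentages among splenocytes without changing their number.

One thing to consider is whether anti-CD20 carried over from the donors could eliminate the transferred cells. It would need to remove most of a fraction to change the pattern. However, these cells have already survived fourteen days of exposure, sorting and washing remove free antibody, and the recipients receive no dose themselves. The small amount still bound to cells is unlikely to matter.

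Follicular and marginal zone cells, lacking the activity, should leave Tregs at baseline. The IgD-low/negative cells should expand them, although how completely depends on engraftment and potency, since only some of the five million will settle in the spleen. Compare each fraction with the saline group, including experiment as a blocking factor.

You should see wild-type ≥ IgD-low/negative recipients > follicular recipients ≈ marginal zone recipients ≈ saline μMT. The last three should remain at about half the wild-type count, while the IgD-low/negative group rises towards it and may reach it.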